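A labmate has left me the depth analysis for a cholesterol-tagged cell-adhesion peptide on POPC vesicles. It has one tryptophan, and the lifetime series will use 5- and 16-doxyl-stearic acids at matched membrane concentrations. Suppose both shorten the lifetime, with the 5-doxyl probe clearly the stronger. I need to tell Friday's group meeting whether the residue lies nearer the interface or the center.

The anchor makes me think of lipid-tagged VIKI peptides in POPC, whose tryptophan is quenched by the 16-doxyl probe alone despite being at least partly water-exposed. But that problem involves a silent 5-doxyl probe. Here both quench and the shallow one dominates, so conventional depth analysis applies.

I'll fit τ0/τ = 1 + Ksv[Q] for each probe, using its membrane concentration, and compare the slopes as usual. With the larger slope belonging to the 5-doxyl probe, I'll tell the group that the tryptophan lies nearer the interface.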